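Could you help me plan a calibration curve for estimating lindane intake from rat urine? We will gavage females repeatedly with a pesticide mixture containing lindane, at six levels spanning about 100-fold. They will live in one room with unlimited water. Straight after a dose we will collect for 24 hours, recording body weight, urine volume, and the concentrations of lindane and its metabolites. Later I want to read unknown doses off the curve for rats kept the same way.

Your main decision is what goes on the response axis, and I would begin with ng/mL. It is tempting to calculate ng per day on the grounds that this corrects for dilution. In rats dosed and housed like yours, however, most polar metabolites gain only a few hundredths in R², while parent compounds and some metabolites reportedly lose fit. A blanket conversion could leave you with a weaker curve.

1. Check body weights. If they differ, express volume and amount per kilogram in everything that follows.

2. Plot urine volume against dose. If it shifts, conversion alters the dose signal itself, so report curves for both measures and skip to step 5.

3. If volume is stable, take log concentration and log volume for each analyte and subtract their dose-group means. Regress centred log concentration on centred log volume, and obtain a confidence interval for the slope.

4. Try amount first where the whole interval is below −0.5, because conversion then reduces scatter on the log scale. Linear R² may still fail to rise. Elsewhere keep concentration, adding amount as a sensitivity analysis if the interval crosses −0.5.

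5. Examine each candidate's linear fit, rank correlation and separation of neighbouring doses. Some analytes follow dose poorly, and across a range this wide a good R² can rest mostly on the top groups.

6. For an analyte that responds linearly and separates the doses you care about, fit marker = a + b × dose. Estimate an unknown as (marker − a)/b, give an inverse prediction interval, and stay within the calibrated range.

The pattern behind this advice may not extend to every strain, so let steps 2 to 4 speak for yours. Build the lindane curve on concentration unless they show a clear advantage for amount.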